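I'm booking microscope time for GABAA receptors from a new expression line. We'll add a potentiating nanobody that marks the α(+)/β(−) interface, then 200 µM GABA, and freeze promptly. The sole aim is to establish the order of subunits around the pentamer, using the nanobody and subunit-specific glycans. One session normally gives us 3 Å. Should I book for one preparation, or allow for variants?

A binder that favours closed pockets will reach your receptor ahead of the agonist, which can mean that a pocket shuts before it fills. With this kind of nanobody, the site on the contacted β subunit may end up without GABA, even though the footprint lies far away. That would mislead someone counting ligands or taking a closed lid as proof of binding.

You are reading only subunit order, however, which was fixed when the pentamer assembled in the cell. An empty pocket can't swap subunits or move a glycan from one to another. The exclusion may well happen on your grids, and your answer will be the same.

Book the one session, prepare the sample as planned, and assign the subunits from the nanobody and glycans.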